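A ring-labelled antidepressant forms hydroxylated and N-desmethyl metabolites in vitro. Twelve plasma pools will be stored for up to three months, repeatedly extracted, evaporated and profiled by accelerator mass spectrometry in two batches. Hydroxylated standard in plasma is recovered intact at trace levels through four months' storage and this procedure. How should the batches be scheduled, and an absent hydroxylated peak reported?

Model answer: Storage and prolonged preparation let unstable compounds turn into their products, so later batches can differ from earlier ones. In drug profiling, a hydroxylated metabolite can probably disappear into the N-desmethyl peak without reducing label recovery, which ordinarily calls for LC-MS of fresh plasma.

That requires a metabolite that breaks down under the conditions used. This one comes through the same procedure and longer storage as the intact molecule, which is evidence that radioactivity recovery alone cannot give.

Schedule both batches whenever convenient within the three months, with the usual blanks and recovery checks. Report an absent peak as a level below the detection limit, and state that limit.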